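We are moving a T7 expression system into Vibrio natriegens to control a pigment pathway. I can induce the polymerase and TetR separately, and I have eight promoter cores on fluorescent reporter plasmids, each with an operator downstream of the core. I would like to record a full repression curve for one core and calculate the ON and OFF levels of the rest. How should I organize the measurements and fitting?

A quick competitive-binding fit could promise OFF levels that your stronger cores never reach. In E. coli, repressed T7 promoters level off above background, and that floor depends on the operator and rises with drive. You will need to check whether your host behaves alike.

Use this candidate model:

G = β + αx^m/[1 + x^m + (R/K_R)^n] + δx.

G is steady-state output, R is repressor level, and drive x is polymerase level T divided by the core's activation constant K_A. Background β, amplitude α and exponent m are shared. K_R, n and δ belong to each repressor and operator arrangement. The δx term is what lets repression parameters transfer between cores in E. coli.

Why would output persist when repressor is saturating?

The leak in E. coli is T7 transcription, but its mechanism is unknown. Polymerase might reach newly copied DNA before repressor rebinds, or occasionally initiate with repressor bound. Fitting requires neither explanation.

1. Calibrate T and R in your host by replacing each gene with a reporter.
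2. Titrate polymerase without repressor, leaving m free. Obtain the other K_A values from unrepressed output at subsaturating polymerase.
3. Reject operators that drive expression alone. Measure every assembled promoter without polymerase, since joining the parts can create host-driven activity, and add any such activity to β.
4. Titrate TetR at fixed drive and fit K_R, n and δ. Confirm that TetR expression keeps rising along the plateau, because inducer saturation can imitate a floor.

If output drops to the no-polymerase control, omit δ at that drive only. If it stays higher, predict the floor of a very different core, measure it, and compare on a log scale. Calculate the remaining cores with that δ if the floor matches. Otherwise, measure each condition you intend to use.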